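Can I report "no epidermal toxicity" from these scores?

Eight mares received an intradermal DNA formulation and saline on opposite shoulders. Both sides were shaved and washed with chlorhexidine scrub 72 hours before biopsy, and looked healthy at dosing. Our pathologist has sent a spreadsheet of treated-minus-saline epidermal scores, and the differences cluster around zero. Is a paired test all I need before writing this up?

That claim could declare a damaging formulation safe, because two ulcerated sites can give the same zero as two intact ones. Horse skin can remain microscopically ulcerated and inflamed days after shaving and scrubbing, however healthy it looks.

First ask for the raw saline scores, read blind, with epidermis, papillary dermis and reticular dermis graded separately. If those controls have ulcers, write: "No excess injury was detected, but background ulceration prevented a conclusion about epidermal safety."

Your blocks can still reveal dermal effects. Average calprotectin-positive myeloid cells across five random fields per dermal layer, omitting epidermis and hair sheaths, and compare shoulders within each mare.

To answer the epidermal question, repeat with gentle clipping and save the razor for the moment before biopsy. Keep preparation identical across injection sites, and include untouched skin, prepared but uninjected skin, and vehicle-only mares. Similar ulcers across all prepared sites implicate the preparation. Pilot this change, since it is unproven. Simply waiting another day is unreliable because the healing time is unknown.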